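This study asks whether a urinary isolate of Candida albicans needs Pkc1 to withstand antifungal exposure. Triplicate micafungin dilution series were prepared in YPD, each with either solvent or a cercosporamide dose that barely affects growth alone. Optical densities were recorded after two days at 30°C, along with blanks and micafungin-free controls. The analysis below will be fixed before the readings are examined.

A Pkc1 inhibitor reveals tolerance only if it is compatible with the particular antifungal beside it. Cercosporamide can fail in this respect with terbinafine, which calls for staurosporine instead. Our antifungal is micafungin, an established partner for cercosporamide, so the standard analysis applies.

Blank-subtracted densities will be normalized to the corresponding micafungin-free control. We will then compare the lowest concentrations suppressing growth by 80% under the two treatments. A decrease with cercosporamide will be taken as pharmacological evidence that Pkc1 supports tolerance in this isolate.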